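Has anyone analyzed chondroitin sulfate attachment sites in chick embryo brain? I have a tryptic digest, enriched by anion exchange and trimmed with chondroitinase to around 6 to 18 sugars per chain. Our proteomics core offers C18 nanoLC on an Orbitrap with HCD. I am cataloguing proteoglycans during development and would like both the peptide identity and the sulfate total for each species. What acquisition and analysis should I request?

Protonated chondroitin sulfate glycopeptides lose sulfate extensively in the collision cell, but appear to keep most of it through gentle nanospray. You can therefore request a single positive-mode run, reading peptides from HCD and sulfate totals from MS1. Negative mode sounds safer, but it gives poor peptide sequences, and alternating polarities leaves less time for faint precursors.

For acquisition, ask for solvents with 0.2% formic acid, about 1.8 kV, and survey scans covering m/z 600–2000 at 120,000 resolution. Have them select charges 2+ through 7+ within a three-second cycle, with HCD at 30% and 40%, 30,000 resolution and a first mass of m/z 100.

In the search, put 993.2809 + 379.1115k + 79.9568s on serine. Here k is the number of disaccharides past the unsaturated hexasaccharide, and the sulfate number s runs from zero to k + 3. Declare the entire glycan a neutral loss, permit semitryptic cleavage, and set 5 ppm precursor and 20 ppm fragment tolerances. Trace longer chains by hand using those mass steps.

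Keep matches showing at least three b/y ions, either the naked peptide or a linker ladder, and m/z 362.11. A companion at 380.12 points to eight sugars or more. Don't worry if the fragments have no sulfate at all.

To count, take the neutral monoisotopic precursor mass M, remove adducts and other modifications, and solve s = (M − peptide − 993.2809 − 379.1115k)/79.9568. The whole-number solution should fit within 10 ppm. Phosphate can masquerade as one sulfate, so inspect the peptide-plus-xylose fragment, which adds 212.0086 Da if phosphorylated and 211.9991 Da if sulfated.

Do verify your own source, since this approach rests on one instrument setup with no side-by-side polarity test. Plot precursors spaced by 79.9568 Da together. Resolved peaks argue for genuine glycoforms, whereas identical profiles may mean source fragmentation. Any decorin or bikunin should show about one sulfate per GalNAc near the linker. If much is being lost, request milder conditions and label your current totals as lower bounds. Locating the sulfates will probably take additional negative-mode fragmentation.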